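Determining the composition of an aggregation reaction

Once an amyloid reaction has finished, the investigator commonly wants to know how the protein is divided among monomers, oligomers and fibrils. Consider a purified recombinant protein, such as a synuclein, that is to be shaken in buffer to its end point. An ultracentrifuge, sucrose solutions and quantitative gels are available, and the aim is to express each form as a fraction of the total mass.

Position on a gradient does not always identify a species. In γ-synuclein I38/E110 aggregated at pH 7.5 and low ionic strength, oligomers accompany fibrils into 50% sucrose, making the reaction appear wholly fibrillar. Yet approximately one third of the protein fails to pellet in a short spin. Calling that third monomer is also wrong. The remedy is to apply the separations in order.

1. Retain an unspun sample. Centrifuge the rest in buffer at 100,000g for 30 minutes, and determine s, the fraction of total protein in the supernatant.
2. Transfer the supernatant immediately to a 10–50% (w/v) sucrose step gradient. Centrifuge at 113,000g for 4 hours, with fresh monomer and preformed fibrils in separate tubes.
3. Assay every fraction and compare the sum with the load. Monomer lies at 10% sucrose or less, small oligomers at 20–30%, and the fibril standard at 50%.
4. Inspect any supernatant protein in the 50% layer by negative-stain electron microscopy. Non-fibrillar particles support counting it as oligomer, whereas finding short fibril fragments would overturn that assignment for part of the material. In that event, revalidate the first spin, remembering that extending it could bring down oligomers too.
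5. Let m be the fraction of recovered protein in the monomer zone. One workable estimate is s × m for monomer, s × (1 − m) for oligomer, and 1 − s for fibrils and other large aggregates.

The overlap varies even among close relatives. Under the same conditions, the M38 variant leaves the 50% layer empty, and a gradient suffices.

A different protein, buffer or sampling time may show the overlap. Take the pelleting measurement regardless, and compare the supernatant and an unspun aliquot of one reaction on parallel gradients. An empty 50% layer from the supernatant is the result that would justify the gradient alone. If protein appears there, adopt both steps for the whole series.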